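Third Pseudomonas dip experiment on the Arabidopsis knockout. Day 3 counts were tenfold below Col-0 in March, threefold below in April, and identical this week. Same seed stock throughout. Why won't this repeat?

My best bet is a phenotype that depends on conditions that have drifted since March. Dipping is sensitive to humidity, temperature, watering and time of day, partly because the bacteria must enter through stomata. Next I'd suspect the inoculum, since too much can swamp a modest difference. It's also possible that March was a tray effect and there is no real resistance.

Compare the absolute counts first. If Col-0 fell to meet the mutant, suspect a weak infection or stressed plants, and check for thrips and gnats. If both rose, suspect dose or humidity. If only the mutant rose, it may have mildly elevated defences that warmer growing conditions suppress.

Next time, dip and syringe-infiltrate plants from one batch, grown at 22°C for four to five weeks with genotypes mixed within trays. Assuming DC3000, use a fresh culture at OD600 0.05 to 0.2 with 0.02% Silwet for dipping, and 0.0002 without Silwet for infiltration. Fix the hour and time under the dome, plate the inoculum, and sample days 0 and 3, with eight plants per genotype and method.

Resistance only after dipping points to entry, while resistance with both points to defence inside the leaf. If two controlled runs show neither, I'd stop building on the March result. Report all the runs, with experiment as a block.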